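How much does a clean result at one hour prove? I've been reading about reactive bone ceramics, which can spare red blood cells in a short test yet burst many by the next day, possibly through released ions or rising pH. Any gradual process can pass for an absent one if we stop early.

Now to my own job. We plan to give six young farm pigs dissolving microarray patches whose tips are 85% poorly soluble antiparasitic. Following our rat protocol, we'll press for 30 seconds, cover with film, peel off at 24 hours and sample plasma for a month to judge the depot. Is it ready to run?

My stopping time, too, comes from a system that may be quicker, so something merely unfinished could be scored as a failure. Tip release corresponds to lysis, and peeling to the early reading. I could reject a workable patch. Later blood samples won't rescue me, since attached tips leave with the backing.

In living minipigs, such tips can need days, even when they work in rats. For farm pigs that's only a suspicion, so I must establish wear time in the live animals. I'll pilot 24, 48 and 72 hours, inspect and assay the used patches, and take the shortest tolerated wear at which tips are gone, residual drug levels off and plasma drug persists after removal.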